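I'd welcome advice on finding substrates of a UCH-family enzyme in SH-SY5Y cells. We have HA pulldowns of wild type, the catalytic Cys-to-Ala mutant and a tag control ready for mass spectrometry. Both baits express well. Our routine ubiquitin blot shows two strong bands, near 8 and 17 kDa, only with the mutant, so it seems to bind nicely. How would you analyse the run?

Those two bands are the sizes of free mono- and di-ubiquitin. Trapped conjugates would usually form a smear much higher up. Your mutant may therefore be filled with ubiquitin and unable to accept substrates, in which case selecting for mutant enrichment would reject the proteins you want.

1. Submit all three sets, with replicates, and use wild type versus tag as the primary search. Try cutoffs of twofold enrichment and a 5% false discovery rate.
2. Search mutant versus tag in the same way, and merge the lists.
3. Correct for bait recovery and label each hit with log2(mutant/wild type), without filtering on it.
4. Give priority to proteins reliably present with wild type and missing with the mutant. Make sure your software does not drop them for having missing values.
5. Confirm the interactions by reciprocal and endogenous immunoprecipitation, then see whether recombinant enzyme removes ubiquitin from the purified candidates.

Blockage by ubiquitin is an inference from sparse evidence. Blotting both pulldowns for your candidates will show whether your mutant really loses them.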